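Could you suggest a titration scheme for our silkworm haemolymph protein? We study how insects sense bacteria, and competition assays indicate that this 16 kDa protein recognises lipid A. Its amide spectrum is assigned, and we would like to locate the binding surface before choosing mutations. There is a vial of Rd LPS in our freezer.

Begin with purified smooth LPS, whose O-antigen improves dispersal. Your Rd material may leave so little lipid A accessible that binding goes unseen, even with detergent.

Titrate in matched, detergent-free buffer from 0.1 towards 0.8 mg/mL, looking for small, clustered shifts without saturation. Before each addition, compare intensities with the LPS-free spectrum, and pause if they fall broadly. Whole domains can fade at 0.2–0.5 mg/mL, probably through micelle binding, which reveals no site. Support comes only from E. coli transport proteins, so treat your first insect sample as a pilot.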